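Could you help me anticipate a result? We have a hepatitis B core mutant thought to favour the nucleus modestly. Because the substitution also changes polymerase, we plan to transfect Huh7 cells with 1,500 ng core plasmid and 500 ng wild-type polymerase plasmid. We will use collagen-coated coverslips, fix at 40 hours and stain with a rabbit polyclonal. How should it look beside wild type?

Part of the answer lies in how much replacement protein you provide. Oversupplying a component can flatten distinctions that exist at ordinary levels. In brain organoids, prolonged activation of an enzyme making the messenger cAMP changes cell fate whether the enzyme sits in cilia or cytosol, possibly because sustained output overwhelms their separation.

Your abundant component is polymerase, at 1:3. It tends to retain core in the cytoplasm, although the mechanism is untested and the size of the bias unknown. Expect your mutant to look less nuclear than it otherwise would, perhaps enough to pass for wild type.

Start below 1:5 by mass, with 250 ng polymerase and 1,750 ng core plasmid for every construct. Include wells with empty vector replacing polymerase, which should show the most nuclear signal. Wild type can itself be substantially nuclear at 40 hours, so measure your own baseline at the same dose and time with that polyclonal, and confirm similar core levels by Western blot.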